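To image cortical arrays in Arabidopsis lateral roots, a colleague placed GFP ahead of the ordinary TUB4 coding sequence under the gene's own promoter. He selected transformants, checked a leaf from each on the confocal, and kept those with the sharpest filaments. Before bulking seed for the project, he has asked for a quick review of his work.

The leaf check cannot qualify these plants, because wild-type GFP-TUB4 enters microtubules in aerial tissues while remaining cytosolic in roots. He should look at the roots now and expect a diffuse glow. More transformants are unlikely to solve that, and switching to 35S costs growth and survival.

The repair is a single substitution in his existing plasmid. He should replace Thr166, numbered from the tubulin start methionine, with alanine. T166A strongly promotes incorporation in roots, probably by removing a phosphorylation site, though that mechanism is unproven in plants.

After retransforming, he should inspect lateral roots in about ten independent lines, with his present plants as controls. He can score filament crossings per unit length of a line drawn across each cell, and confirm that the GFP peaks match anti-tubulin staining. The evidence that such lines grow normally is qualitative, so he should also measure elongation, skewing and cell-file twisting against untransformed seedlings. Any later work on microtubule dynamics will need comparison with a separate marker.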